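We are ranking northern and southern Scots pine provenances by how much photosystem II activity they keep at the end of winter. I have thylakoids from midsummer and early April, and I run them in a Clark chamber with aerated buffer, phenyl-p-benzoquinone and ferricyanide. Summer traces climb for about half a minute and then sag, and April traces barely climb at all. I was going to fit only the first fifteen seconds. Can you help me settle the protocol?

The sag in your summer traces is the telling detail, because production that merely slowed would level off. A fall beyond dark drift means oxygen is being consumed. Pine thylakoids do this in the light even with your acceptors, and more vigorously after winter. In aerated buffer the uptake has oxygen from the outset, so a short fit will not escape it, and your ranking could partly reflect consumption.

Begin each run by gassing the closed chamber with nitrogen until the buffer and acceptors register zero. Add the membranes in darkness and keep gassing until the oxygen they introduce has gone, usually within about ten seconds. Turn off the flow, seal free of bubbles and light the sample at once for a minute.

Now an early linear fit is useful. Correct it for drift, express it per unit chlorophyll and calculate the April-to-summer ratio for each provenance. Record the full minute's yield as well, and label both measures as net, since released oxygen can be consumed again. Include aerated duplicates to check the interference in each provenance.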